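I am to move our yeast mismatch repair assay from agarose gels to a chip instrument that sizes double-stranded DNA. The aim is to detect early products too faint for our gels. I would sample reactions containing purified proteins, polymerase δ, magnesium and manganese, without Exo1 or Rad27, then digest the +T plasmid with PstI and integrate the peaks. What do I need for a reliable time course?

An unrepaired +T molecule can yield PstI fragments just as a repaired one does. The enzyme nicks the strand without the insertion, and most nicks in the other strand within five nucleotides of the mispair let the duplex break. Mlh1-Pms1 probably supplies those nicks. Only a small fraction is affected, but my early signal will also be small, and a better detector will simply see both.

My most useful change is therefore to use a 5′-nicked cytosine-cytosine (CC) substrate. It can still be cut weakly, so I also need a parallel time course lacking only polymerase. That mixture keeps the DNA, Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, nucleotides and both metals. Dropping any of the first four proteins would shut down nicking and could give me a deceptively flat trace.

From each time point, I will digest 100 ng with the linearizing enzyme and 2 units of PstI for one hour at 37 °C. Using the DNA mass in each peak, percent cleaved is 100 × fragments / (fragments + full-length linear DNA).

Should fragment peaks appear without polymerase, I will repeat that control with endonuclease-dead Mlh1-Pms1. Losing the peaks would implicate its nuclease activity, while keeping them would send me to check the substrate, digest and protein purity. For any run that has to use +T, I can try subtracting an Mlh1-Pms1-dependent background, though I may remove too much because polymerase may repair some of those molecules.

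Polymerase δ can also restore the site by strand displacement, with no mispair recognition. Yeast Msh2-Msh6 holds that back, so a series without it could overstate background, and I won't subtract one. Msh2-Msh6(F337A) still holds displacement back but is defective in mispair binding, which makes it the right comparison.

I will run complete, polymerase-free and F337A time courses on CC and plot their raw values together.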